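A close fit to a beneficial mutant's spread through a continuous culture seems to vouch for every fitted number. Yet a model with discrete generations can recover a strong growth advantage while overstating severalfold how often the mutant arises. That rate absorbs the model's timing errors, although nobody knows which simplification matters most.

In general, a mistake built into a model resurfaces in its adjustable parts.

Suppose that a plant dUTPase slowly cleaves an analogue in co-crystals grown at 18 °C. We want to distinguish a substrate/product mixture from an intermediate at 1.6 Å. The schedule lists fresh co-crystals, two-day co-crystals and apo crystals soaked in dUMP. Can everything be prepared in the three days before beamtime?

The parts correspond as follows.

| Role | Culture | Crystal |
|---|---|---|
| Imposed | Discrete generations | Soaked product's pose |
| Left unexplained | Timing of the spread | A peak beside phosphorus |
| Inflated | Mutation rate | Apparent share of intermediate |

In-line attack inverts phosphorus. In one dUTPase, product formed in the crystal keeps its new oxygen on the attack axis, even without ordered magnesium or leaving group, while added dUMP relaxes and vacates that site. If the plant enzyme does likewise, this schedule could make a plain mixture look pentacovalent.

A culture's bias can be simulated, but this pose must be observed, so three days may be too few. Start identical analogue co-crystals early and let them react to completion without replenishment. Allow about 3/k for 95% conversion, where k is the observed first-order hydrolysis constant, and collect several ages. Once omit maps show monophosphate without β- or γ-phosphate, build its pose afresh and compare it with the soak. Use the aged pose as the mixture's product.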